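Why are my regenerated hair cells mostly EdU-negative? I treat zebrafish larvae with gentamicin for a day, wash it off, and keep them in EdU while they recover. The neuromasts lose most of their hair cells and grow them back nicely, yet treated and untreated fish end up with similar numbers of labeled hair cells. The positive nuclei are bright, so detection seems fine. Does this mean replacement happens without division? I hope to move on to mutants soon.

You can't conclude that yet, because your EdU probably arrived after the relevant DNA synthesis. Proliferation peaks some 12 to 21 hours after acute injury. If that clock starts with the first hair cell deaths, the peak falls while your fish are still in gentamicin. Precursors that have finished replicating make unlabeled hair cells, and extending the later incubation won't mark them. Controls, meanwhile, pick up label through ordinary growth.

The essential change is to give EdU along with the drug.

1. Incubate larvae at 4 days post fertilization in 200 µM gentamicin plus 500 µM EdU for 24 hours. Put control siblings in EdU only.
2. Wash, and immediately fix a subset of each group to count the remaining hair cells.
3. Keep the others in plain medium for 48 hours. Fix them and stain for EdU, nuclei and otoferlin.
4. Work through confocal stacks of the same neuromasts in every fish, and average the EdU-positive hair cells per larva. Expect a few per neuromast even in controls.
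5. Subtract each group's mean hair cell count at washout from its final counts. This measures regrowth without relying on EdU.
6. Verify that treated wild types have more labeled hair cells than untreated ones before you try mutants.

For the mutants, report initial hair cell numbers, as neuromasts usually return to their former size. Also run both one-day and two-day chases with cleaved caspase-3 staining. A shortfall that widens over time could mean that new cells are dying.

The evidence for this timing problem is qualitative and sparse, and it doesn't establish that division ends at washout. You can check by pulsing during exposure, after it and across both, which is also wise whenever you change drug, dose or duration. With an hour of neomycin, your original schedule would be fine.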